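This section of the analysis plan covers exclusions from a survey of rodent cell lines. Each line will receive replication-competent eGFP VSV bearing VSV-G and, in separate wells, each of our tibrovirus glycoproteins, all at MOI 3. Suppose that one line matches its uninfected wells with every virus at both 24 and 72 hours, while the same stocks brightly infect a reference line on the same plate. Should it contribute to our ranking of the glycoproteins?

The line will be set aside as uninformative. Exclusion loses real positives when it rests on VSV-G alone, since some lines, including human RXF-393, resist that envelope and readily admit the same core through another. Here every envelope has had its chance, the late reading allows for delayed signal, and the reference confirms that the stocks work. Nothing shows that this line can report entry, so it cannot help to rank glycoproteins. We will list it as unresolved, without placing the block at or after entry, and rank using the remaining lines.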